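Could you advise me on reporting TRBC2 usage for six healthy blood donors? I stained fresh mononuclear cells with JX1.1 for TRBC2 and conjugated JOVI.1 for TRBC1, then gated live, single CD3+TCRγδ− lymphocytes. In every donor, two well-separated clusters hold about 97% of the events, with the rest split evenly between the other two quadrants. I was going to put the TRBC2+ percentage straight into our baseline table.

Go ahead with that plan. Undercounting arises when a weak stain, as SAM.2 can be, leaves TRBC2+ cells among the double negatives, and dividing by the single-positive total does not repair it. Your two clusters already account for nearly every cell, so there is no sizeable pool of missed positives.

Report 100 × TRBC2+ cells / all gated αβ T cells, and name the clone. You have no need to infer anything from TRBC1 negativity. Since reagent performance varies between laboratories, confirm the same separation whenever your panel changes.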